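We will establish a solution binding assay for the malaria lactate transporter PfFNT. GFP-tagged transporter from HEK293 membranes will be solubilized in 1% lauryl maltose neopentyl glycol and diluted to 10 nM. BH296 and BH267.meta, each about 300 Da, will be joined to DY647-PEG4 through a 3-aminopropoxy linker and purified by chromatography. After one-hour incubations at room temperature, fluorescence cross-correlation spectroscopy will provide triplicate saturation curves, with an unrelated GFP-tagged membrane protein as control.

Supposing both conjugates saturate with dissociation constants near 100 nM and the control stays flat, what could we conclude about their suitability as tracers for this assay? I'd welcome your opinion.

Let's start with what a tracer has to do. It must bind the target specifically, at a concentration we can measure, and be displaceable by the compounds we want to study. Cross-correlation reports red dye and GFP diffusing together, so our curves describe the conjugates binding to particles that contain PfFNT.

We have attached a dye and linker larger than the inhibitor itself, and these could obstruct binding or add contacts of their own. That could easily shift affinity severalfold, which would matter if we quoted 100 nM for the parent drugs. To spoil a tracer, however, the label would have to weaken binding beyond our working range or redirect it elsewhere. We have already measured a useful affinity with the label attached, and competition analysis uses that value to calculate the affinity of each unlabelled compound.

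Could the conjugates simply be entering the detergent micelle around the protein? That would tend to give a signal that keeps rising with concentration, and it should also appear with the unrelated membrane protein. Saturation with a flat control makes this an unlikely explanation. Some uptake into empty micelles could still affect free tracer concentration, so we keep the detergent level constant.

Now we check the numbers. With 10 nM binding sites and a dissociation constant of 100 nM, only about 5 nM tracer is bound at half saturation, so depletion is small and easily included in the fit.

We can therefore conclude that both conjugates bind solubilized PfFNT specifically and are suitable tracers, with nothing in their affinities to favour either. We would next use roughly 50 to 100 nM tracer and titrate in unlabelled BH296 and BH267.meta, checking that the signal has stopped changing with time. Displacement would confirm the shared site and give us the parent compounds' own affinities.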